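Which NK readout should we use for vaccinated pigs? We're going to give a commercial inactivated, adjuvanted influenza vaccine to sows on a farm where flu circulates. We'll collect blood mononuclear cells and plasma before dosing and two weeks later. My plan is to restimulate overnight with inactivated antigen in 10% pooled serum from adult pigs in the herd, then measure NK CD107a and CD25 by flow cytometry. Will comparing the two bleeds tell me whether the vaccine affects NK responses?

**Best answer.** It might miss an effect. In naturally exposed adult humans, pooled serum supports influenza-induced CD107a and CD25 before vaccination, and both change very little after unadjuvanted seasonal vaccine when serum is kept constant. That pattern isn't established for pigs or adjuvanted products, and even human results differ by lab, so check it in several sows first.

1. Split one batch of your serum and deplete one portion with protein G. Confirm by an ELISA for pig anti-influenza IgG, aiming for around 95% removal.
2. Thaw each sow's bleeds together and rest them for 4–6 hours with no cytokines.
3. Borrow the human conditions as a start: 200,000 cells for 18 hours in 10% intact or depleted serum, each with and without antigen. Add anti-CD107a immediately, then monensin and brefeldin A at 15 hours.
4. Stain for IFN-γ as well as CD25, using pig-reactive reagents, and subtract the matching antigen-free values.
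5. Look at the pre-dose cells. If depletion reduces CD107a and CD25, serum IgG is supporting those signals. If IFN-γ is spared, carry on in intact serum. If it changes too, compare bleeds only within a single medium. If nothing declines, rerun the ELISA. Don't count on depletion itself to expose a vaccine effect.
6. For a change in the cells, the first thing to try is IFN-γ at baseline versus two weeks in fixed serum, judged across the group. Human data are split by cytomegalovirus status, since mainly seronegative people show the rise, but don't assume that grouping transfers to sows.
7. For a change in antibodies, try each sow's pre- and post-dose plasma on her baseline cells, reading CD107a after six hours with split antigen. Analyze different vaccine products separately. If the plasmas look alike, vary timing and antigen form before deciding there is no effect.

Then take the conditions that work into the whole group, and report the cell and plasma comparisons as two separate results.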